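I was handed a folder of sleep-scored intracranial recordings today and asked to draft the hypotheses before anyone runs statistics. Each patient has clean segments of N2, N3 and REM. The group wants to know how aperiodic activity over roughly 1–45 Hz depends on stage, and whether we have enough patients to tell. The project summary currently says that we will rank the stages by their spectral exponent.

I should make knee frequency the main endpoint and size the study on that. I get it as k^(1/χ) after fitting log10 P(f) = b − log10(k + f^χ) plus oscillatory peaks.

Could I still predict a ranking for the exponent χ? Broadband lines would suggest N3 first, and 30–45 Hz lines might suggest REM. But a line mixes steepness with the position of the bend. Once those are separated, I expect close to a three-way tie in χ, with the knee dropping markedly in N3.

That settles the patient question. A standardized effect near 0.1 for χ would be hopeless to chase, whereas the N3 knee contrasts could be around 2. Those are tentative, region-level figures, so I will discount them for patients and set an equivalence margin to test the tie.

I also need to look for bends, compare BIC against k = 0, flag knees beyond the range, and see whether the plateau is really flat. If only the knee moves, I will leave excitation-inhibition claims out.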